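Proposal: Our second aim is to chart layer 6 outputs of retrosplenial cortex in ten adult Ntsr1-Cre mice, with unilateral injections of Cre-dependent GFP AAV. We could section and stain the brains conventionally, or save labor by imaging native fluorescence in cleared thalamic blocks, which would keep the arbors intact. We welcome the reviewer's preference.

Review: Both routes take a selective tool beyond the primary areas that defined its selectivity. The same transgene may pick out other neurons in other territory. A thalamic block shows neither the source cells nor their other targets, so you could assign axons to the wrong layer or miss the main output.

I only suspect this for retrosplenial cortex. In medial prefrontal cortex, however, labs get conflicting Ntsr1-Cre patterns: sparse accumbens-projecting layer 5a cells without layer 6 (GN220), or predominantly layer 6 corticothalamic cells (a line listed as GN209). A founder effect remains untested.

Choose sectioning, and verify your line. Assign layers with calbindin, Ctip2 and FoxP2, amplify GFP by immunostaining, and survey the whole brain every 300 micrometers, including accumbens and thalamus.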